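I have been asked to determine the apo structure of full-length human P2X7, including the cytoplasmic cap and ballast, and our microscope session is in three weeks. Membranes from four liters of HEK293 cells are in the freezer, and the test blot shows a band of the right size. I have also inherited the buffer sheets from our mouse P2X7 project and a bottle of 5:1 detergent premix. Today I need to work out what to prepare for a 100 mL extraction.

The mouse sheet calls for 40 mM DDM and 8 mM cholesteryl hemisuccinate (CHS), and that is the line I must change. The human receptor needs roughly double the sterol. If I copied it, I could get convincing extracellular and transmembrane density with little or nothing where the cap and ballast belong, and only find out after using my session.

I will keep DDM at 40 mM and bring CHS to 17 mM. My 100 mL therefore needs 2.04 g DDM and 1.03 g CHS Tris salt. That is about 2:1 by weight, which rules out the premix, so I will leave time to sonicate my own stock.

After 90 minutes of mixing and an hour at 186,000 × g, both at 4 °C, I can return to the mouse buffers for affinity and size exclusion.

Since 17 mM is not a known optimum, I want an early 3D classification. The number to record is the fraction of particles with the cytoplasmic domains present.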